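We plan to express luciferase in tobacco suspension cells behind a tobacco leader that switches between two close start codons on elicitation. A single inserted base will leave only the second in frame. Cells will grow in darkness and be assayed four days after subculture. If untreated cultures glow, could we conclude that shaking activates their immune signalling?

That inference needs the ordinary route to be fully closed. Blocks are often partial, and whatever gets through is then assigned to another cause. Retinal responses that survive standard receptor blockers can be misattributed to a separate photopigment, when the block is probably just incomplete.

I suspect that ribosomes would bypass your first start even in unstressed cells, giving light that you would mistake for immunity.

Alongside the frameshift, give that start a strong Kozak context and insert about 15 nucleotides between the starts, keeping the entire leader. Both are required, and induction is retained, in the only leader examined, so verify yours. Compare old and new cassettes with and without elicitor. If leak is responsible, resting light should fall while elicitor still raises it.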